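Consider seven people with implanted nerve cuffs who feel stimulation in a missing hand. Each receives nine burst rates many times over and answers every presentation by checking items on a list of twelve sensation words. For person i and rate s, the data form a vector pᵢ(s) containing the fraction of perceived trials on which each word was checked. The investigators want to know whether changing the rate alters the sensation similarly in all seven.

Suppose everyone shares a sensation x(s), taken as one-dimensional for simplicity. Each person has baseline word rates bᵢ and a vector wᵢ specifying which words respond to that sensation. Ignoring noise, a linear approximation gives

pᵢ(s) = bᵢ + wᵢx(s).

Subtracting each word's mean leaves wᵢ(x(s) − x̄). The baseline disappears, but the personal vocabulary remains. The correlation between two centered tables is the cosine of the angle between their w vectors. If the people use entirely separate words, it is zero despite their shared sensation.

Now take the Euclidean distance between two rates within one person:

dᵢ(a,b) = ‖pᵢ(a) − pᵢ(b)‖ = ‖wᵢ‖ × |x(a) − x(b)|.

Vocabulary has become a single multiplier, which Pearson's correlation ignores. The method follows: compute each person's 36 distances between distinct rates, correlate these lists for every pair of people, and average.

With several sensory dimensions, the cancellation is exact only if people's vocabularies preserve the same geometry up to scale. Noise also lowers the correlation. Finally, the argument does not run backward, because matching distances establish shared relative differences without establishing identical sensations.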